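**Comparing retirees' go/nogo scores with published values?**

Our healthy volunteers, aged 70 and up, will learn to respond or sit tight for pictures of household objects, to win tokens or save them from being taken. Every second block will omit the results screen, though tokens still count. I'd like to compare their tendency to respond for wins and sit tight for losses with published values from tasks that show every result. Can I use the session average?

**Best answer:** Compute that tendency (Pavlovian bias) once per block type, using accuracies: (respond-to-win − respond-to-save) + (sit-to-save − sit-to-win). Look at all four terms too.

Healthy young adults learning faces score about 40% higher in alternating blocks without feedback than in those with it. Your age group and pictures could behave differently, which your two scores will help you judge. If the increase does apply, a session average would make a design difference look like extra bias in retirees. Publish both numbers, and set the one from blocks with a results screen against the published values.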